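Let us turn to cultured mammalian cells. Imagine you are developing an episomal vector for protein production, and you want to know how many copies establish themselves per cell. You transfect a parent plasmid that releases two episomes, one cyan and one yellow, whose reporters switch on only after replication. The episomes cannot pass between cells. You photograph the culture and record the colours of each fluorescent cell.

The customary calculation converts the two-colour fraction into a Poisson mean assuming equal shares, but arriving together does not make episomes equally likely to establish. Thirty percent doubles means about 1.2 founders with even shares, yet 2.0 if one colour supplies only a fifth. That fraction cannot tell you which is true.

So count three classes: cyan-only C, yellow-only Y and both B. Provided founders arise independently, cyan averages ln(1 + B/Y) and yellow averages ln(1 + B/C). Their sum is your founder number, and dividing each by that sum measures the shares.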